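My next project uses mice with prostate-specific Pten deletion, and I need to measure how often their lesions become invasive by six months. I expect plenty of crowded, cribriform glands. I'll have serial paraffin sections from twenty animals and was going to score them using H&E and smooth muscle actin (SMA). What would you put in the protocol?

Require visible extension into stroma, and include p63 or keratin 5 on a neighboring section. In FVB Lo-MYC mice, mainly in the ventral lobe, cribriform prostatic intraepithelial neoplasia often loses nearly its whole SMA sheath yet keeps some basal cells. SMA loss alone risks overcalling cancer there. Treat that as something to check for in your animals, since the criteria aren't established for Pten deletion or proven more accurate even in Lo-MYC.

With benign glands as staining controls, look for SMA-poor glands that remain confined. Leave those out of the invasion count but record complete gaps, whose meaning is unsettled. Provisionally call buds entering stroma through gaps apparent microinvasion. Call infiltrating glands unequivocal carcinoma when basal cells are absent and a deeper section agrees.

Before economizing on stains, score coded lesions from several mice, including suspected microinvasion, by stromal extension on H&E and SMA. Rescore blind, also requiring basal loss. Disagreement cannot show which reading is correct. If every call matches, save basal stains for doubtful foci. Otherwise, stain throughout and report both categories.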